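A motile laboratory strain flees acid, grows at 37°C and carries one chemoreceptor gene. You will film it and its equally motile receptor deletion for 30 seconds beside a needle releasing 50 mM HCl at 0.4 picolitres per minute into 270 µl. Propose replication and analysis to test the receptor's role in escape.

Model answer. Removing one component can understate its role if another maintains the outcome. A drug that recruits two protein-destroying enzymes can stay potent after losing one, probably by accumulating and using the other. Overlapping acid receptors can likewise mask single deletions.

That requires a second receptor, and this strain has none, so no combined knockouts are needed. The minute source also preserves bulk pH, unlike a bolus, whose late bands can implicate the wrong receptor.

Two strains therefore suffice. Record at least three movies each, express swimmer counts as percentages of the mean before insertion, and test the strain-by-time interaction by repeated-measures ANOVA. Loss of clearing would show that escape requires this receptor.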